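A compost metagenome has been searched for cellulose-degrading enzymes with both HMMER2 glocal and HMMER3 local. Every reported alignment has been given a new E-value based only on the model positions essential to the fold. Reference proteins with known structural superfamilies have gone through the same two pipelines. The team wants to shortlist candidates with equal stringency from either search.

A hit reaches rescoring only after its program reports it. HMMER3 reports prefiltered, high-scoring fragments, while glocal HMMER2 also reports poor full-length alignments. This selection probably helps make HMMER3's errors look stronger after rescoring, although the cause is unproven.

Equal E-values therefore need not mean equal stringency. From each program's reference hits, define F(t) as the fraction of reported wrong-superfamily matches with rescored E ≤ t. Matching stringency means solving F(t) = your target rate separately for each. Anticipate a HMMER3 threshold two to three orders of magnitude lower, but let your curves decide.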